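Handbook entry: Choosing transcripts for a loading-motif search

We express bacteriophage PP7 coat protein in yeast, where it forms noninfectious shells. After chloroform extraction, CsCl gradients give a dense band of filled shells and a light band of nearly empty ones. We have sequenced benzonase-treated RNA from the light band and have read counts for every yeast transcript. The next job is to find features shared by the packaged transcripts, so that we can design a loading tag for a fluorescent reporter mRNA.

Build the motif search on transcripts enriched over a capsid-free preparation. Cellular complexes can survive extraction, band beside shells and plausibly shield RNA from benzonase. A search of the most abundant reads could therefore find features of that background.

1. Grow equal numbers of empty-vector and producing cells, ideally in three independent preparations, so that you can estimate variation.
2. Align the gradients and collect the mock at each shell band's position, even if it looks clear. This step matters most, because background varies with density. Neither buffer nor total RNA reproduces it.
3. Dialyze, digest, extract and sequence all fractions identically. Record yields, since autoscaled traces exaggerate tiny amounts.
4. Compare shells with mock in edgeR. Enrichment is roughly shell counts per million (CPM) divided by mock CPM. Start with CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean shell log2 CPM above 0.5. Tighten these if mock replicates yield hits against each other.
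5. Measure candidates and rRNA by RT-qPCR in equal fraction volumes, because equal read proportions can hide unequal amounts.
6. Sequence total RNA from both cultures, since abundance or induction can mimic selectivity.
7. Inspect both fractions for cellular complexes by electron microscopy, and score at least 100 shells per preparation as full, empty or indeterminate. Reband and remeasure RNA per unit of coat protein. A sharp fall suggests carryover, perhaps of a few filled shells.
8. Open the shells and digest again, since enclosed RNA should become sensitive. Treat the mock likewise, because cellular complexes may also open.

Search the surviving candidates against similarly expressed, unenriched transcripts. Record the others as indistinguishable from background, although nonselective capture remains possible. This procedure rests on limited evidence from another system, so measure the background afresh whenever the strain or purification changes.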